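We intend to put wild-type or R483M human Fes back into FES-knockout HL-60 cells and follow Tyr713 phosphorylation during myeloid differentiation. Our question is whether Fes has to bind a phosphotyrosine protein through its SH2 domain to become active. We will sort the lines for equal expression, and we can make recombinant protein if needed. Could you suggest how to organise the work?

Test whether purified R483M is already slower than wild type when there is no SH2 ligand to bind. Match enzyme amounts and Tyr713 phosphorylation, and measure initial rates on a short unprimed peptide. Include G463V, which binds normally but disrupts the activating contact between the SH2 and kinase domains. Run parallel reactions containing a separate SH2-binding phosphopeptide that cannot serve as substrate.

Alongside this, take matched, ligand-free ¹H-¹⁵N HSQC spectra of the ¹⁵N-labelled wild-type and R483M SH2 domains, and plot each residue's change on the active-state interface. Expect G463 and E469 to move. Besides eliminating binding, R483M shifts these signals on the isolated domain's kinase-activating face. Whether this weakens the contact is unresolved, so low Tyr713 phosphorylation in your cells could not by itself demonstrate a need for binding.

A ligand-free deficit suggests a binding-independent fault, in which case try a different pocket substitution first. If R483M runs normally and G463V fails, build the HL-60 lines as planned.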